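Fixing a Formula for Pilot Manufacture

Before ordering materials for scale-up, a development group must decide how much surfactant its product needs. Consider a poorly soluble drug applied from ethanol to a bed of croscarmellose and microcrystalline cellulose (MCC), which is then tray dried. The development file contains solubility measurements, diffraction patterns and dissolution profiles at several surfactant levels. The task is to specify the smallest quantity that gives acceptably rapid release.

A quantity read directly from this file could commit the plant to surfactant that does little good. Where drying with MCC slows release, more surfactant may leave the rate unchanged, even though the drug appears highly soluble and largely amorphous. The order of addition must therefore be settled first.

Begin by kneading the drug and surfactant solution with about 2.5 parts croscarmellose per part of drug. Dry for one day at 40 °C, screen to roughly 0.3–0.85 mm, and introduce dry MCC afterward until flow is adequate. Prepare two references: a dry blend, and the same formula dried with its MCC and screened to the same size. Rank the three by early dissolution.

Next, vary the surfactant within the winning process. For polyoxyl 40 hydrogenated castor oil, explore 0.25–0.75 parts and specify the lowest level that reliably meets the release target.

Late addition is a starting point whose support comes from ezetimibe. Drying onto MCC can accelerate other formulations, and laboratories report conflicting outcomes, so each product requires its own ranking.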